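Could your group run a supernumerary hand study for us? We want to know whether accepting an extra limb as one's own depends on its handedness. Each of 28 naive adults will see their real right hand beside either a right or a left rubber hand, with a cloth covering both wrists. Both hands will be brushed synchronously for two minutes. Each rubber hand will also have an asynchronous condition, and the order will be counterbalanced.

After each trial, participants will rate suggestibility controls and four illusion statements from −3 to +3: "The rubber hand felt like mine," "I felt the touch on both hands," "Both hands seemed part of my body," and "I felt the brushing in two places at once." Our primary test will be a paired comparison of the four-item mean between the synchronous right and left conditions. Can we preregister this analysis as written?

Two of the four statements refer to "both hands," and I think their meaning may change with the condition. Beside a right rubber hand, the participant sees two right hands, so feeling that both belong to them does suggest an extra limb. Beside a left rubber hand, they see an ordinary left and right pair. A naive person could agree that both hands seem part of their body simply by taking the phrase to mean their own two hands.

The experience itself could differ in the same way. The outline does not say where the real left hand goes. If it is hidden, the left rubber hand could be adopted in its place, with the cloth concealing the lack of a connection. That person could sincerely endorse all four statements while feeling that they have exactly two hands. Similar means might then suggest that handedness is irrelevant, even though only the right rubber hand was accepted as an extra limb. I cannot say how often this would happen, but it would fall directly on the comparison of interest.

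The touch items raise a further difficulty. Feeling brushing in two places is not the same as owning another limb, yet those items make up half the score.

Would that half change with handedness? It might not. Either model is seen being brushed at the moment the real hand feels it, and that timing could sustain a doubled touch even when the anatomy is too wrong for ownership. Touch ratings could then be high in both conditions while ownership falls with the left model. Averaging would halve the ownership difference and mix in unrelated variation, so 28 participants might yield a null result despite a real effect. That risk remains even if everyone reads the statements as intended.

I would gladly run the study, but would not preregister the four-item mean. The primary paired test should compare the synchronous right and left conditions on the two ownership items alone, with the two touch items analyzed separately as a secondary outcome. To deal with the ambiguities above, I would tell participants that "both hands" means the rubber hand and their real right hand, and ask afterwards whether the model seemed to replace their left hand.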